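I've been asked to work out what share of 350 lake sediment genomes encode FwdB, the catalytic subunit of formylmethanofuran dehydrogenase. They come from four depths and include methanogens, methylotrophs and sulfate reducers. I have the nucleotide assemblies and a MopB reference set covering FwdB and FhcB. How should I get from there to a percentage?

My target has a relative that kept its shape but gave up its cofactor. Search scores add up agreement over hundreds of positions, so losing the one that holds the metal hardly registers. Here that relative is the scaffold FhcB, which methylotrophs may well carry. If I simply sorted by top hit, some FhcB could be filed as FwdB, even with both in the database, and I'd credit those bacteria with an enzyme they lack.

So the search will only supply candidates, and each must show its ligand. I'll translate the full genes, preserving selenocysteine, and align them all with characterized FwdB and FhcB. A solved enzyme structure will identify the metal-ligand column. Cysteine or selenocysteine there means keep, a clear absence means exclude, and fragments stay unresolved. After checking a tree and gene neighbors, I'll divide genomes with a retained sequence by 350, reporting the figure with and without unresolved cases.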